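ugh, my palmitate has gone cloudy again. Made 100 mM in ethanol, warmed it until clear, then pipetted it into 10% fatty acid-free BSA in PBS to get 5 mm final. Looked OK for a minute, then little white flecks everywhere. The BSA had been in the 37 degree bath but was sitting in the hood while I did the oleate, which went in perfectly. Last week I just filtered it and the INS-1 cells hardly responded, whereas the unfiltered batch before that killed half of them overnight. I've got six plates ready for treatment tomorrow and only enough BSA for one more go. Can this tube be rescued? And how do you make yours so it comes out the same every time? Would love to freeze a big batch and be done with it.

I wouldn't rescue it, because the dose will be unreliable. Most likely the BSA cooled and the palmitate precipitated before binding, whereas oleate stays liquid. Filtering removed last week's palmitate, and the unfiltered crystals probably gave uneven, toxic dosing.

Here's what I'd do, trying 0.5 mL first to protect your BSA:

1. Sterile-filter the 10% BSA and hold it at 37 to 40°C in the bath throughout.
2. Warm the 100 mM palmitate, capped, to 60 to 70°C until clear.
3. With a warm tip, add 50 µL per 950 µL BSA in small portions, directly into the swirling liquid.
4. Shake at 37°C for an hour. It should look like BSA alone. If hazy, give it another hour.
5. Make a matching ethanol/BSA control.
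6. Freeze single-use aliquots at -20°C for a month or so. Thaw at 37°C and check for flecks.

If the pilot still precipitates, halve the palmitate to 2.5 mM, bearing in mind that the lower ratio to BSA will be less toxic.

Your 5 mM stock is about 3.3:1 palmitate to BSA, and a tenfold dilution into warm medium gives 0.5 mM with 0.5% ethanol. Keep the serum percentage and BSA lot constant, since albumin sets the free dose. Tomorrow, include 0.25 mM too, as neither earlier batch tells you how sensitive your cells are.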